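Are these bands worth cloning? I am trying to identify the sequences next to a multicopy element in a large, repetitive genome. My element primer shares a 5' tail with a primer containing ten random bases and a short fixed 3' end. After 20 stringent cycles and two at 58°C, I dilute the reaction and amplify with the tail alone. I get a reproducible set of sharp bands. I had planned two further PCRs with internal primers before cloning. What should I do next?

They are probably real junctions, and a simple control can save you the nesting.

It is tempting to count all the places your degenerate primer could bind and conclude that background must win. However, each variant is scarce, and you allowed only two permissive cycles. With priming probability p, junctions scale as target ends × linear cycles × p. Background scales as amplifiable site pairs × p². Even a hundredfold excess of site pairs over enriched targets loses once p is well below 1%.

Repeat round one three ways, with the element primer, the degenerate primer and both, then reamplify each. Only the pair should give discrete bands, although faint control smears are fine. If the degenerate primer alone gives bands or heavy smearing, drop to one permissive cycle. Save nesting for background that persists.

Then clone, since identical tails prevent direct sequencing with the tail primer, and look for element sequence continuing beyond your primer into the flank. Do check this, because the model is inferred and its support is limited to one maize transposon family.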